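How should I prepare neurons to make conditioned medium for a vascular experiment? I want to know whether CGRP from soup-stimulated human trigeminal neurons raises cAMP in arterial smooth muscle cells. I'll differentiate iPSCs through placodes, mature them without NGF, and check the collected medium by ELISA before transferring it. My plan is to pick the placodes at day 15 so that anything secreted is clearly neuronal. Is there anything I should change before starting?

Keep the surrounding flat cells by dissociating the whole day 15 culture with Accutase and replating on Matrigel at 200,000 cells/cm². Picked placodes largely stop expressing CGRP, so your medium would lack the very peptide you are testing, and unresponsive muscle would tell you little. Mixed cultures retain CGRP and release it with soup. They secrete other things too, so establish specificity with a CGRP receptor antagonist and a cell-free control containing the same soup and forskolin. Skip the picking, mature to at least day 55, and transfer medium once your ELISA confirms evoked release.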